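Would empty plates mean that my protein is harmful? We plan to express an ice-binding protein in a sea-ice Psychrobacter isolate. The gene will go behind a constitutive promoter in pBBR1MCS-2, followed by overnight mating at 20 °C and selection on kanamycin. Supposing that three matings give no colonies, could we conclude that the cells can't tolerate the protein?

Best answer: Your readout depends on a carrier whose reputation comes from other species. A plasmid can enter a cell and still not be copied there, in which case the descendants never inherit its resistance. If that happens with your backbone, the plates will be empty whatever the insert, and you could abandon a harmless protein.

So no, you couldn't. Despite its broad-host-range label, pBBR1MCS-2 can fail in Psychrobacter, probably at replication, since adding a replication region from a native plasmid can make it usable. Laboratories differ, and the plain vector works in at least one strain, so check yours.

Start with a mobilizable native-replicon shuttle such as pPS-BR. Mate it in empty, recover intact plasmid from purified colonies, and only then clone the gene. Suspect the insert if that construct fails while the empty shuttle succeeds alongside it.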